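At a glance, I would have called peptide-bearing DNA lesions resistant to the repair enzyme APE1, since even excess enzyme barely cuts them in standard buffer. Yet it cuts them slowly at low magnesium and mildly acidic pH, for unknown reasons.

I could have misjudged medaka fish eggs too. Two plasmids yield equal protein when injected into the cytoplasm, as is customary, but one pulls far ahead in yolk, possibly because its promoter thrives in the surrounding layer. In both cases, a default hides what one candidate can do.

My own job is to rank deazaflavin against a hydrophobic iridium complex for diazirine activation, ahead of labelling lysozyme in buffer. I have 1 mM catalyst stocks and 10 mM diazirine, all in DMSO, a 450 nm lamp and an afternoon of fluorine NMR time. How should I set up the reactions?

These are also dissimilar candidates, and any single condition will flatter whichever it suits. Solvent is my equivalent of the buffer or injection site. The iridium's solubility would push me towards 50% DMSO for both, leaving deazaflavin underrated like the yolk-favouring plasmid, and I might drop it needlessly.

That direction comes from known chemistry: illuminated deazaflavin converts DMSO to dimethyl sulfone and decomposes faster as a result. I will therefore test it in 980 µL of phosphate-buffered saline with 10 µL each of catalyst and diazirine stock, leaving just 2% DMSO. The iridium gets 1:1 DMSO/water. After ten minutes of argon sparging, I will irradiate for 1, 2, 5 and 15 minutes and measure conversion against dark controls.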